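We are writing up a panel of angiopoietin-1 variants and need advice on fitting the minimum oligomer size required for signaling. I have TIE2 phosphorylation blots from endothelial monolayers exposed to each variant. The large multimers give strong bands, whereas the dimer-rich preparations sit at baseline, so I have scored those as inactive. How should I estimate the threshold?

Fitting those scores could mistake your blot's detection limit for a biological threshold. Small oligomers may activate a little TIE2 at cell junctions, which the remaining receptor swamps in a lysate.

Rescore the panel first. Stimulate confluent coverslips for an hour, including vehicle and full-length angiopoietin-1, and co-stain phospho-Tyr992 and total TIE2. Draw junction outlines from the total channel, subtract background, and take the phospho-to-total ratio within them. Any variant consistently above vehicle over at least three independent experiments counts as active, whatever its blot shows. Then see whether a threshold remains.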